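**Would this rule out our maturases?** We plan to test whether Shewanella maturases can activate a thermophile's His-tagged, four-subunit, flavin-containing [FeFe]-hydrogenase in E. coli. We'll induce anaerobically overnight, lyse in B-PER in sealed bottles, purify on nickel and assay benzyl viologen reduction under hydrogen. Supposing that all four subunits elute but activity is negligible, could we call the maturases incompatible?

**Best answer:** You would be judging an event inside the cell from material that must first survive extraction. Binding a column demands much less of a protein than catalysis does, so an enzyme ruined on the way out can look just like one that never worked.

Here the intervening step is B-PER lysis, which can leave this complex purifiable but tens of times less active than after sonication. You could reject perfectly good maturases. Whether detergent, oxidation or cofactor loss is responsible is unknown.

Before judging maturation, change both the lysis and the buffer. Resuspend argon-flushed cells in nitrogen-saturated buffer containing 1 mM DTT and 2 mM FMN. Sonicate under argon, below 10 °C, at about 20% amplitude, alternating 5 seconds on and off until protein release plateaus. Then measure activity per milligram in both extract and eluate.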